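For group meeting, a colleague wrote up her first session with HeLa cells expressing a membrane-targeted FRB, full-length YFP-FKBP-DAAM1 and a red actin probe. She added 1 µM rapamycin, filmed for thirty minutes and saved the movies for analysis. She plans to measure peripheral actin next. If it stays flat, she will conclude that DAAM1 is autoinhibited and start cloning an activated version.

Most people would start with rapamycin by itself, as she did, but a flat trace would not support her conclusion. Full-length DAAM1 can remain largely in place even after an hour, apparently retained by actin. She should first check whether it moved, using free FKBP in another color as a positive control.

If only the control moves, she needs to release DAAM1. She should treat with 1 µM rapamycin and 500 nM latrunculin A together, taking a frame at least every minute. At around 15–20 minutes, once actin nodes have formed and DAAM1 outlines the cell, she should do three washes in about three minutes. The wash medium must be warm, lack latrunculin and retain 1 µM rapamycin. Filming must restart immediately to catch regrowth.

More edge actin and less central actin, relative to cells pulsed and washed without rapamycin, would indicate that DAAM1 promotes assembly during recovery with no activating mutation. Support for this schedule comes from few cells, so she should trust the visible cues over the clock.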